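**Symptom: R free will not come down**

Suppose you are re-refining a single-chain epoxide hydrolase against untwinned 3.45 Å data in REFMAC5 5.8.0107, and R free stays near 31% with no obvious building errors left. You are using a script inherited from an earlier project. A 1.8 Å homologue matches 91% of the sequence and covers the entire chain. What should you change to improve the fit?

Most people first scan X-ray weights by hand and switch on riding hydrogens, which add no refined parameters. Both usually backfire for single chains worse than 3 Å in REFMAC5. Hydrogens usually add about half a percentage point to R free, and manual weights usually finish slightly behind automatic weighting.

Edit the inherited script to read MAKE HYDROGEN NO and WEIGHT AUTO. Omitting hydrogens usually helps R free, though its consequences for geometry are unsettled.

Next, prepare homologue restraints in ProSMART using `-restrain_all -side -sigmatype 0`. Apply them for 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Feed the result into a new job of 20 jelly-body cycles, with RIDG DIST SIGM 0.01 and the external restraints removed. Separate jobs give the best R free more often than one combined job or either alone.

Because no protocol wins for most structures, finish by letting LORESTR compare other homologue sets, hydrogen-bond restraints and jelly-body alone. Continue from the model with the lowest Q-score, its combined measure of R free and MolProbity percentile.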